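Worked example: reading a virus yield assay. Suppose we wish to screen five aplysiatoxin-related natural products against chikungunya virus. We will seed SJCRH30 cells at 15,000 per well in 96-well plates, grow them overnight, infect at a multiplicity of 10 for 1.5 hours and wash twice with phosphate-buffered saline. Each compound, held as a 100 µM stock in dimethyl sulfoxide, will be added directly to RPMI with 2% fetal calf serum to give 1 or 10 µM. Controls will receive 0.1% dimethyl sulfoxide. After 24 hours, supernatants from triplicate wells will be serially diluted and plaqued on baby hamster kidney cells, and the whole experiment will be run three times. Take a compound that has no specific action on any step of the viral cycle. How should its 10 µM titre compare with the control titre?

The stock concentration is the detail to notice. Reaching 10 µM from 100 µM is a tenfold dilution, so those wells contain 10% dimethyl sulfoxide, a hundred times the level in the controls.

Could the cells be too damaged to make virus? Most cultured lines tolerate roughly 0.5 to 1% of this solvent for a day, but 10% will severely impair or kill them, whatever compound it carries. Chikungunya virus needs functioning cells to replicate, and exposure covers essentially the whole production period. The 10 µM titre should therefore fall far below the control, plausibly by orders of magnitude, even for an inert compound. Three repeats would only reproduce the artefact. The 1 µM wells, at 1% solvent, are also mismatched, though much less seriously.

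To make the comparison meaningful, prepare 10 mM stocks and bring every well to 0.1% solvent. Measure viability in parallel uninfected wells, since the compounds may be toxic themselves. A nontoxic compound with no antiviral action should then give about the control titre.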